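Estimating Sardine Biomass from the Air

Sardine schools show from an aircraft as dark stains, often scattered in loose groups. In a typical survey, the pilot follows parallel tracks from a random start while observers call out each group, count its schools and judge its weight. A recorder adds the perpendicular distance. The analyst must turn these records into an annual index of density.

Begin by graphing summed schools and summed biomass in distance intervals of equal width. Where both are level, allowing for sampling noise, treat the survey as a strip transect: D = ΣB/(2wL). Here w is the limit of the level range, ΣB the biomass within it and L the track length. Where they drop, reduce w or fit a detection function, preferably to single schools.

Fitting a curve directly to sightings is unsafe because observers may divide groups beneath the aircraft and merge those farther off. Sightings become fewer and larger without any fish being lost, so the correction inflates biomass, even with a size covariate.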